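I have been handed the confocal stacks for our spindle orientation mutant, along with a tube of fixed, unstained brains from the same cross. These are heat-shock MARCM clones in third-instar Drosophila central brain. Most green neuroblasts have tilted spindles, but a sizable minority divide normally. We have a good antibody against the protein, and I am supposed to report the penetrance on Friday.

A central brain neuroblast can heritably shut off an intact tub-GAL80, turning its lineage green while staying heterozygous. My normal dividers may therefore not be mutant, and these stacks cannot tell me. I will stain the spare brains with our antibody, call genotypes with the spindle channel hidden, and calculate penetrance from protein-negative clones, reporting how many failed. No clone gets dropped for looking normal. I also need unshocked siblings, since their clones per lobe divided by the induced rate estimates the false fraction. If that matches my normal minority, penetrance could be complete.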